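A side property of a sample can leak into its measurement and survive an apparently fair procedure. That links today's two readings.

Scores for antibody coating of gut bacteria compare sequences from coated and uncoated fractions. Subsampling both equally looks fair, yet their original imbalance in reads can still matter, possibly through earlier loss of rare variants from the shallower library.

Ion-conductance microscopes trace height with a pipette held just above the surface. Averaging opposite voltages looks fair too, but the gap narrows over strong charge of either sign, so highly charged regions still read low.

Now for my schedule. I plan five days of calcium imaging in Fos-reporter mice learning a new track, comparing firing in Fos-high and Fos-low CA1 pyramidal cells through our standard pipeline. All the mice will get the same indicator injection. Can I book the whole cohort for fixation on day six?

My fair-looking step is the shared pipeline, and my counterpart to read imbalance or charge is signal per spike. In slices, induced cells give smaller transients per spike despite similar kinetics and electrophysiology. I'd probably undercount them, and could dismiss higher or differently patterned firing as no difference. Read counts can be looked up afterwards, whereas my missing quantity needs living tissue.

I'll reserve several mice for slices before booking fixation. I'll image neighbouring induced and non-induced cells while triggering counted spikes and bursts, and calculate their ratio of integrated ΔF/F per spike. If responses are near linear, I'll divide the in vivo signal ratio by it, carrying through the uncertainty across animals.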